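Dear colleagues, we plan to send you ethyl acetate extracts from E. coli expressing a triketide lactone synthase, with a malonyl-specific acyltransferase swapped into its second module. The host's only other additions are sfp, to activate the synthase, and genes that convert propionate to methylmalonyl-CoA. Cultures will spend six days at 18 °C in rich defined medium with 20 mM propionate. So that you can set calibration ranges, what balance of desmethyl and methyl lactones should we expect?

Thank you for the details. I notice that your cultures are fed generously, but with nothing aimed at the activity you want to measure. An incomplete diet can produce an outcome that then gets credited to the experimental manipulation. Mouse pups separated from their mothers and weaned early onto recovery gel are light and high in stress hormone, yet stay near normal on moist chow. The apparent effect of separation is possibly malnutrition.

Your manipulation is the swap, and the gap in the diet is malonyl-CoA, which E. coli regulates tightly and runs down in stationary phase. With methylmalonyl-CoA abundant, even a malonyl-specific domain can give twenty or thirty times more methyl than desmethyl lactone. You could easily decide that it had been misannotated.

Before drawing that conclusion, integrate the Rhizobium trifolii genes matC and matB under lacUV5, so that the host can import and activate malonate. At induction, add 20 mM neutralised sodium malonate with the propionate. The ratio can swing more than a hundredfold, although your domain may respond differently, so we will calibrate broadly for both lactones. Send extracts from both hosts, with and without malonate, and base your judgement on the fully supplemented set.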